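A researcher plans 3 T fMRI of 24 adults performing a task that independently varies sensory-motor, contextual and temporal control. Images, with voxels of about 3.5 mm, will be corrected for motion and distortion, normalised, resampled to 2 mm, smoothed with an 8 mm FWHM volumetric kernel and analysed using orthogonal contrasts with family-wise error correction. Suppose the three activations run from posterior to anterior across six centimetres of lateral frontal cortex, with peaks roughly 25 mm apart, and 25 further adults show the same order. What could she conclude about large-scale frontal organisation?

My first question is whether smoothing could manufacture this order. An 8 mm kernel, combined with voxel size and anatomical variation, gives an effective blur of roughly 10 to 12 mm. That can mix opposite banks of a sulcus and shift peaks by a few millimetres, but it would have to approach the 25 mm spacing to merge them. It could make discrete patches look continuous at their edges, but is very unlikely to create or reverse their sequence.

Next I wonder what fails to cancel in the comparisons. Vascular sensitivity and signal loss differ between posterior and anterior cortex, and would do so again in the second group. At any one location, though, they scale all three contrasts similarly, so they cannot readily give each its own peak. General effort might also survive subtraction, but I would expect it to recruit much the same territory in each contrast, whereas these independently varied demands peak centimetres apart.

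I think she can conclude that lateral frontal cortex shows a reproducible, group-level posterior-to-anterior ordering in this task, with sensory-motor control most posterior, contextual control intermediate and temporal control most anterior. That supports a large-scale functional gradient in the sense of ordered preferences. Whether the transitions are smooth or stepwise within individuals, and whether anterior regions direct posterior ones, are separate questions that leave this finding intact.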